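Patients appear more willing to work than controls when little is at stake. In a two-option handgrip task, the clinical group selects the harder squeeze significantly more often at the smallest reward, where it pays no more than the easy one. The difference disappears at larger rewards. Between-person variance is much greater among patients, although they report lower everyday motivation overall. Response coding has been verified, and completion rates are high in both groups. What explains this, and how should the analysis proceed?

The likeliest explanation is that a subset of patients chooses hard on every trial, whatever it pays. They lift the group mean most where others rarely pick hard, inflate the variance, and can hide a high-reward deficit in the remaining patients. Such responders are more common among patients in some samples but not others, so check yours first.

Why people do this is unclear. The hard option may cost them very little, because they underperformed during calibration or the targets were too low. Some may follow a rule such as always trying their hardest, perhaps to please the experimenter. Neither conflicts with low everyday motivation, which depends heavily on initiating activity unprompted.

Next most likely is that some patients are choosing inconsistently or have misunderstood the offers. When the hard squeeze pays nothing extra, controls should almost never pick it, so any lapse looks like greater willingness. High completion shows only that people can do the squeeze.

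Plot each person's choices against reward to separate these. Curves near 100% throughout suggest cheap effort or a rule, and task forces exceeding the calibrated maximum point to poor calibration. Flat curves near 50%, especially with very fast responses, side preferences or lower cognitive scores, suggest noise. Errors confined to early trials suggest initial confusion. Check also whether both groups reach ceiling at larger rewards, which could hide a difference there. Count always-hard and always-easy responders separately, compare groups with Fisher's exact test, and examine their symptoms and calibrated force.

Then fit a mixed logistic model with group, reward, their interaction and trial number, plus random intercepts and reward slopes. Allow the variances to differ by group, which is straightforward in brms, and give equal-pay trials their own indicator and group interaction. If the curves suggest noise, compare hierarchical models with a lapse rate or a bias towards the hard option, checking by simulation that your design can distinguish them. Keep everyone in the primary analysis, but random effects may absorb always-hard responders poorly, so refit without them, and separately without inconsistent responders, labelled post hoc. Give group contrasts with confidence intervals at each reward. Avoid excluding people on the equal-pay trials alone, since that removes the effect by construction. Even dropping always-hard responders mechanically lowers the mean more in the group losing more. If the fits disagree, report both how often each group always chooses hard and how the rest differ.

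If the causes remain inseparable, report more hard choices when effort brought no extra reward, without calling it greater motivation. In the next run, add a comprehension check, effort ratings, a question about strategy and a few trials where the easy option pays more.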